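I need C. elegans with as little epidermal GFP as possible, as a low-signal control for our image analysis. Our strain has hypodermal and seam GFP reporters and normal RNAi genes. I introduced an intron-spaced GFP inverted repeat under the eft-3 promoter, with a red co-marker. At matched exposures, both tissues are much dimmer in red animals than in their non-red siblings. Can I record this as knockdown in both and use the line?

Yes, you can. The time to doubt that both tissues will be silenced is when only one of them makes the hairpin. With the hypodermal driver dpy-7syn1, for example, hypodermal GFP can vanish while the seam stays bright despite intact systemic RNAi. Experience with such spread differs among labs, so any restricted driver needs checking against both reporters.

Your promoter is eft-3, which is broadly active in somatic cells, including the hypodermis and the seam. Each tissue makes its own double-stranded RNA, so loss in both is expected and does not depend on movement between them.

Proceed with ordinary validation. Pick carriers and non-carriers of the same stage, set each tissue's exposure on the non-carriers, and hold it constant. Find the nuclei by DIC, then score their fluorescence as absent, reduced or unchanged. Arrays can be mosaic and silencing varies, so choose the most consistently dim line and confirm each animal used in your control set.

Report knockdown in both tissues. There is no reason to add a sid-1 cross for this purpose.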